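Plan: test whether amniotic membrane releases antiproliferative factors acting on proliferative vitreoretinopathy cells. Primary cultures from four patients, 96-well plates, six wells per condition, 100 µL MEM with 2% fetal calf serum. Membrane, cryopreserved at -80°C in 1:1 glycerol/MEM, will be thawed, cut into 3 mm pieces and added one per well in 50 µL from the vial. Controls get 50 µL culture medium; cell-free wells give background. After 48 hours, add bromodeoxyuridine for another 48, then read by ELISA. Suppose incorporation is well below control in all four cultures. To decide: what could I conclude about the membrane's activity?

I could conclude nothing about antiproliferative factors from this result, because the storage fluid alone would be expected to produce it.

Adding 50 µL of 50% glycerol to 100 µL of medium gives about 17% glycerol, roughly 2.3 M, for four days. That is several times physiological osmolarity and enough to arrest or kill the cells. Controls receive no glycerol. Dead or detached cells incorporate no bromodeoxyuridine, so the ELISA cannot distinguish this damage from specific growth inhibition. Agreement across four patients would only reflect the same exposure, and cell-free wells correct only for background.

Wash the thawed membrane through several changes of saline and medium, then add it in fresh culture medium identical to that of the controls. Include final-wash and glycerol-only controls, and measure viability and cell number in parallel wells. To test released factors specifically, use membrane-conditioned medium or an insert, avoiding physical contact with the cells. Reduced incorporation in viable, attached cells, with no effect from the final wash, would then support antiproliferative activity.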